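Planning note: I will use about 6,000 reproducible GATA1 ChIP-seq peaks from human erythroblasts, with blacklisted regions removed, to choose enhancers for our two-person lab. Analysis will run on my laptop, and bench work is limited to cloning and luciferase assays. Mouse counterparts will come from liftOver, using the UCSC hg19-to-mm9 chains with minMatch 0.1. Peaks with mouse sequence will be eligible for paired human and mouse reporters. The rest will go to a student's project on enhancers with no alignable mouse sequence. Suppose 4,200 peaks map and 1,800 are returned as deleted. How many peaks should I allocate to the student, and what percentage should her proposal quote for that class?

The arithmetic gives 1,800 of 6,000, or 30%, but I need to know whether "deleted" means what the student's project needs it to mean.

Poor peaks are unlikely to explain much, since these are reproducible and blacklist-filtered. A minMatch of 0.1 is already permissive, so lowering it would gain little. The mm9 assembly is old but largely complete in ordinary euchromatin, and a 70% mapping rate is plausible for regulatory sequence, so nothing suggests a gross coordinate error.

The harder issue is that liftOver aligns nothing itself. It looks up coordinates in precomputed chains. Between assemblies of one species, where sequences are nearly identical, absence from a chain is good evidence that the sequence is missing. Human and mouse differ by roughly half a substitution per neutral site, and their chains come from a genome-wide search with thresholds strict enough to suppress chance matches. A short enhancer can retain its GATA motifs and some detectable homology yet be missed. "Deleted" therefore mixes real insertions and losses with sequence that this particular search failed to align.

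That does little harm to the paired reporters, which use positive matches. The student's class, however, is defined by absence, so every miss lands in her project. Luciferase assays would never reveal the mistake, and I cannot estimate its frequency from these counts.

A more sensitive search is feasible on my laptop. I can lift the nearest mappable flanks of each deleted peak and align the peak locally against just the intervening mouse interval, using shuffled sequences to set the score threshold. Peaks with convincing matches join the paired pool, and those without consistent flanks remain unresolved.

Allocating all 1,800 now risks building her project partly on enhancers that do have mouse counterparts. I will run that search first, give her the N peaks that still have no match, and have her quote 100 × N/6,000 percent with the method stated. Until then, 30% is only an upper bound for that class.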